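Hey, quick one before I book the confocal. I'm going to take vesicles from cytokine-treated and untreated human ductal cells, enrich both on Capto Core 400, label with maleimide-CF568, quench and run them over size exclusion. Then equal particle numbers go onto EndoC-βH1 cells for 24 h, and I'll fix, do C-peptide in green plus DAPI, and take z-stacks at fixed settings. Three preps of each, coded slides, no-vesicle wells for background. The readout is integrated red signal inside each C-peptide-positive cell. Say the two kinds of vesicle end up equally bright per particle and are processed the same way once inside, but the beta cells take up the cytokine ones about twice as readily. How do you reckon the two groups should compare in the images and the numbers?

The red channel reports CF568 attached to thiol-bearing material, wherever that dye ends up after 24 hours. With equal brightness per particle, equal particle doses and the same processing inside the cell, the retained dye should scale with uptake. The question is whether anything else contributes enough red signal to hide the difference.

Free dye or labelled soluble protein could enter by fluid-phase uptake and produce puncta even if no vesicles were internalised. However, Capto Core removes much of the smaller protein, including leftover cytokines, and quenching followed by size exclusion removes unreacted dye. A shared contaminant would have to equal the untreated vesicle signal just to reduce a twofold difference to 1.5-fold, which is unlikely after both steps. Autofluorescence is measured by the no-vesicle wells, as is any green bleed-through, and can be subtracted.

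Vesicles stuck to the cell surface could also be counted as internal. If there were binding without uptake, the stacks would show a red rim with little signal deeper in the cytoplasm. After 24 hours of accumulation and ordinary washing, internal signal should dominate, and the optical sections allow a mask drawn just inside the cell edge. Surface signal is therefore likely to be a small correction.

Both groups should show red cytoplasmic puncta, probably concentrated around the nucleus, within C-peptide-positive cells, with more numerous or brighter puncta in the cytokine-vesicle group. After subtraction of the no-vesicle background, mean integrated red signal per cell should be about twice as high in that group, with overlapping single-cell distributions and a somewhat smaller raw ratio. Puncta counts need not double, because several vesicles can share an endosome. The confocal can be booked as planned, with the fixed settings chosen on the brighter group to avoid saturation.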